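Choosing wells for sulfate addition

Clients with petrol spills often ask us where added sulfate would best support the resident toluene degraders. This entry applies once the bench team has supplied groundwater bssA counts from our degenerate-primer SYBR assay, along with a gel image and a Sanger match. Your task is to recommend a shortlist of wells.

1. Treat the counts as possibly inflated. SYBR also measures unrelated products, which can hide behind a correct band and Sanger match.
2. Assay uncontaminated wells on the property, because values near theirs do not show enrichment.
3. Deep-sequence high, low and background products, and search a general database so that unrelated genes are recognised.
4. Multiply each count by its fraction of confirmed bssA reads. This only tests sensitivity, since library preparation alters proportions.
5. Shortlist wells that remain clearly above the adjusted background. If none do, or fractions are low, redesign the primers and retest.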